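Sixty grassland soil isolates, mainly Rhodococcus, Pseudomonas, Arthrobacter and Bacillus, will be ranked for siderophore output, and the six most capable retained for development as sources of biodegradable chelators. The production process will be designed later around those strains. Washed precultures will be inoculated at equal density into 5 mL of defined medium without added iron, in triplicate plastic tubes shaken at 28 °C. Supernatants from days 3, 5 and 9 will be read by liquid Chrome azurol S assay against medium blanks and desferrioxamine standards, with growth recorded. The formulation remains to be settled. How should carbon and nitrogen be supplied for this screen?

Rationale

The purpose of the screen is to find the strains with the greatest attainable output. Because the process will be built around the winners, no production medium yet exists to imitate, and the formulation matters chiefly where it could distort the assay or conceal a capable isolate.

Assay interference is avoidable. Citrate competes for iron in the Chrome azurol S reagent, while peptone and yeast extract introduce iron and undefined ligands, so all three are excluded. Medium blanks cover the background from simple substrates. Drift in pH is also manageable: pseudomonads acidify glucose media and succinate consumption raises pH, but a weakly coordinating buffer such as MOPS limits both. Differences in growth rate are already accommodated by sampling through day 9, which gives slower Rhodococcus isolates time to become iron limited.

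The interaction between strain and nutrient cannot be dismissed. Many pseudomonads produce siderophores abundantly on succinate, whereas Bacillus often does better on sugars or glycerol with glutamate, and preferences among Rhodococcus and Arthrobacter vary by isolate. Substrates change both iron demand and precursor supply, so equally dense cultures can differ severalfold in output. Dividing by growth would therefore leave the bias in place, and triplicates would simply reproduce it. Pooling substrates is no remedy either, since catabolite repression lets the preferred one dominate, whether or not it favours secretion. Any single recipe risks discarding excellent producers that later optimisation could never recover.

Carbon and nitrogen will accordingly be supplied as four separate formulations: glucose with ammonium, succinate with ammonium, glucose with glutamate, and glycerol with glutamate. Each will provide totals of 120 mM carbon and 10 mM nitrogen in the same MOPS-buffered mineral base at pH 7. The 720 tubes can run as three complete replicate blocks. Isolates will be ranked by their highest mean desferrioxamine-equivalent titre across media and days, and the top six retained. Some reordering between media is very likely, although its extent cannot be predicted.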